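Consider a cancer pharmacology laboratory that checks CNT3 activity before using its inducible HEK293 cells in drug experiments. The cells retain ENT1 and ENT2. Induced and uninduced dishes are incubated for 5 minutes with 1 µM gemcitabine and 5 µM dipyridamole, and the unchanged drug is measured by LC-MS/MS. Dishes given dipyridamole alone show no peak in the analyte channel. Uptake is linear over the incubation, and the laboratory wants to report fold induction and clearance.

Blocking both equilibrative transporters is appropriate here, and the assay can proceed as designed. The occasion for caution is an unlabelled substrate that cells also contain, such as uridine. There dipyridamole can inflate the control enough to narrow the ratio, perhaps by retaining the cellular pool, and 50 nM nitrobenzylthioinosine is the better starting point.

Gemcitabine is a synthetic drug, and the empty blanks confirm that the cells contribute nothing to its peak. Dipyridamole can therefore do its intended job of limiting equilibrative entry and the escape of drug brought in by CNT3.

End the incubation with four ice-cold washes and lyse the cells in methanol. Divide the amount of gemcitabine by 5 minutes and by the protein measured in parallel dishes to obtain pmol/min/mg. Fold induction is the induced rate divided by the uninduced rate. Clearance is the difference between those rates divided by the substrate concentration, and because 1 µM equals 1 pmol/µL, the result is in µL/min/mg. Judge each batch against thresholds drawn from the laboratory's own known-good cultures.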